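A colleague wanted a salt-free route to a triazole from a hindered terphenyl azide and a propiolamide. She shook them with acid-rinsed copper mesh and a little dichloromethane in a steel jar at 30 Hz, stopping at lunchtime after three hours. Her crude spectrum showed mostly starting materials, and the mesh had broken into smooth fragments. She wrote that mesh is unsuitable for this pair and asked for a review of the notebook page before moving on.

This run cannot rule out mesh. Repeat it with 1.0 equiv sodium ascorbate and mill for 6–8 h. Although the copper is already metallic, ascorbate can roughly triple the early yield from bulky partners, and the extra hours may double it again. Run an additive-free jar alongside, measure both by NMR against an internal standard at 3, 6 and 8 h, and continue while conversion rises. Look for etched pieces, since breakage alone does not indicate activation. The evidence is limited, so base your conclusion on those two jars.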